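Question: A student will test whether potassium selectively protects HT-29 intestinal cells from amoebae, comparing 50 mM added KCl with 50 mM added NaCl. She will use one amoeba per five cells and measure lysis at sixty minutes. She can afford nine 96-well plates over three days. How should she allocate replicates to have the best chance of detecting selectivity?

Model answer: Replication depends on the expected difference, and hers is measured from a reference that is merely assumed to do nothing. If a reference produces the response too, real signal gets discounted as background. In calcium imaging, for instance, sensitised neurons can respond to the squirt of plain buffer, raising the cutoff so that true drug responses go uncounted.

NaCl is her squirt of buffer. Although the mechanism is uncertain, 50 mM can block most amoebic killing of intestinal cells, as can choline chloride. She would spend nine plates resolving a sliver between two almost fully protected groups, and probably call the effect nonspecific.

She should spend the wells on concentrations, treating each day's three plates as one independent replicate. Each day needs KCl, NaCl and choline chloride at six twofold doses from about 1.5 to 50 mM, potassium sulfate at matching potassium, no-addition wells and salt-matched wells without amoebae. Triplicates will fit. Her test of selectivity is whether each control's half-inhibitory concentration, divided by KCl's, has a confidence interval above one, with the sulfate confirming KCl's potency.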